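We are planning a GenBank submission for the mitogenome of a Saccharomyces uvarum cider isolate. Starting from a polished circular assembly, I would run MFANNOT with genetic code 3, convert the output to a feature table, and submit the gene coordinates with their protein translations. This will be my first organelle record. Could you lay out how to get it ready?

Code 3 is the right translation table for your record, but check the gene boundaries before accepting them. With that setting, MFANNOT can call AUA starts and misplace many 5′ ends, most likely because the code treats AUA as methionine. Such a gene can still translate without internal stops, so a clean translation does not establish that its start is right.

1. Make four MFANNOT runs: your assembly under codes 3 and 4, and the curated S. cerevisiae mitochondrial reference under both. Use the same program version and save the raw outputs. The reference shows how each setting behaves where the accepted starts are known.

2. Align the unedited core genes with curated homologs and note the first codon of each call. You are looking for an AUA start under code 3 that becomes the conserved AUG under code 4. The shift can be short or long, and in either direction. Give this step the most care.

3. Where you see that pattern, begin by taking the start and end coordinates from the code 4 run. If the code 3 starts already match the homologs, you can keep that annotation.

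4. Inspect every model along its full length. Code 4 can still leave truncated genes, or large extensions from readthrough and misannotated introns. Correct these manually against the homologs.

5. Extract and splice the final coding sequences, then translate them with code 3. Discard the proteins from the code 4 run, which have leucine where CUN should give threonine and isoleucine where AUA should give methionine.

6. Specify mitochondrial genetic code 3 in the submission and confirm that each CDS carries transl_table=3, particularly any converted from code 4 output. Run NCBI's validation and resolve its errors.

Submit once the core gene boundaries have been reconciled with the homologs and every protein has been generated with code 3.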